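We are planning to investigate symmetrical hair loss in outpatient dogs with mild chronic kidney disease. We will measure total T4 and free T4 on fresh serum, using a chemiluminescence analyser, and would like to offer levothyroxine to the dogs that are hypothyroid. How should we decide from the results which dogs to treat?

Confirm low results before treating. In acutely ill, hospitalised dogs with low total T4, free T4 can read low without hypothyroidism, even by equilibrium dialysis. How often that occurs in mild chronic disease, or with fresh serum, is unclear.

Your analyser needs checking too, because laboratories get different results. Chemiluminescence reads low about as often as dialysis on long-frozen serum in one laboratory at least, but reportedly much more often elsewhere.

Ask for your laboratory's rate of normal free T4 in dogs like yours with low total T4 that turned out not to be hypothyroid. An overall rate is lifted by dogs with normal total T4. If no figure exists, collect about 20 such cases, following them up irrespective of free T4.

The usual answer, retesting after recovery, requires an illness that resolves, and chronic kidney disease will not. Seek independent evidence from TSH and, where doubt remains, TSH stimulation or thyroid imaging, while excluding other causes of hair loss. Offer levothyroxine only to dogs whose diagnosis has that additional support.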